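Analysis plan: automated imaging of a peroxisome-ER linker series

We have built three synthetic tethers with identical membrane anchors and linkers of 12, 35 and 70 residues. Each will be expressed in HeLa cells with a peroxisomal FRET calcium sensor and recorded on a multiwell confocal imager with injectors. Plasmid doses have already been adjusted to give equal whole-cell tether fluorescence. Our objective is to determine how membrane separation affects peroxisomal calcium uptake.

**Rationale.** Native ACBD5 contacts can make unequal tethers look alike, so the primary question is how well each rescues uptake after ACBD5 depletion. Equal fluorescence does not isolate separation, because a linker can alter both delivery to peroxisomes and their position.

**Groups.** We will cross control and ACBD5 siRNA with the three tethers and a non-bridging control, giving eight groups. Cells will receive siRNA 72 hours, and plasmids 24 hours, before imaging.

**Quality checks.** Immunoblots will verify depletion. Tracking at 50 ms intervals will check for the faster movement of detached peroxisomes. It will precede stimulation, which slows them.

**Matching.** For every cell, we will record the fraction of tether signal on peroxisomes and their distance from the nucleus. Constructs will be compared within their shared range of peroxisomal tether signal.

**Recording.** We will inject 100 µM histamine in calcium-free buffer, allow recovery, and inject 1 mM calcium. Depletion should weaken uptake after ER release while largely sparing uptake after calcium entry. Parallel wells will carry a cytosolic sensor.

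**Outcomes.** We will report baseline ratio, peak and rise, defined as peak minus preceding baseline. A lowered baseline can enlarge the rise without raising the peak.

**Primary test.** We will fit rise ~ construct + siRNA + construct × siRNA and test the interaction, with independent transfections as replicates. We will then repeat the comparison at similar targeting and position.

**Interpretation.** A claim about separation will require different gaps by electron microscopy, together with comparable targeting, position, contact extent and cytosolic responses. Anything less will be reported as a construct effect.

**Limits.** Supporting evidence is narrow, establishes no optimal gap and leaves the matching untested. Linker rigidity and exclusion of channels from tight gaps remain possible explanations. A pilot will estimate effect sizes and set the replicate number.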